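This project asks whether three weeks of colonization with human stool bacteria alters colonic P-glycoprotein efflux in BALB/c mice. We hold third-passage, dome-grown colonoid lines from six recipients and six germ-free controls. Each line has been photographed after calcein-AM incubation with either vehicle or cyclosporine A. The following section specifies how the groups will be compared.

The photographs will not decide which group exports more. Recipients may have gained carboxylesterases as well as pumps, producing more calcein despite greater efflux, while apical-in colonoids enclose whatever they export. Cyclosporine normalization may not help, since faster hydrolysis also shrinks the inhibited-to-vehicle ratio. Lysate hydrolysis rates will test this plausible but unconfirmed concern.

Instead, each mouse's line will be grown as a sealed monolayer on inserts. We will divide rhodamine 123 permeability toward the apical chamber by permeability away from it, then compare the tariquidar-induced fall in that ratio between groups.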